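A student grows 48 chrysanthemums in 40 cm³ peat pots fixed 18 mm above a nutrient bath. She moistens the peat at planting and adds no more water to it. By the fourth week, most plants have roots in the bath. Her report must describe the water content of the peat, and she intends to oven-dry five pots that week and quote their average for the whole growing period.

**1. Why might her average be misleading?**

Pots can differ greatly from each other and over time. Before roots cross, peat may dry below 30% water by volume. Afterwards, a bundle of just three wet roots can act as a wick and hold it above 70%. Only some plants may form bundles, so a late average hides both the early dryness and the differences among pots.

**2. What should she do instead?**

She should inspect the roots in position, since lifting can bundle them, and count pots with no roots in the bath, separate roots, or a continuous wet bundle. She should oven-dry samples from each class and calculate percent water as 100 × grams lost / 40. Fresh transplants can supply the early measurements. Her report should give each class's frequency, moisture and capillary connection at both stages.

**3. How can she tell whether the roots are responsible?**

She can spread apart a few bundles and leave others alone. Drying in only the separated pots would support wicking. This check is worthwhile because the expected percentages have little evidence behind them.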